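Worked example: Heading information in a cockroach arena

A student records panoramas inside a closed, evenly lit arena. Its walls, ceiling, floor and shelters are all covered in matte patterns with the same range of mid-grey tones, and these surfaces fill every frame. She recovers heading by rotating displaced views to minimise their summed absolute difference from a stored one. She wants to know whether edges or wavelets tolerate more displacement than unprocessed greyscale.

Outdoors, bright sky can dominate pixel differences and give an unfair advantage to encodings that discard it, so the baseline there needs its sky zeroed. These frames contain only similarly toned surfaces, with no sky or bright expanse resembling it. Unprocessed greyscale is therefore the right baseline.

The student should compare the three encodings directly at matched resolutions of 0.5, 1, 2 and 4°/px. For each, she finds the displacement where 10% of locations give errors above 22.5°. An encoding that reliably extends this distance can be credited with improving on pixels in her arena.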